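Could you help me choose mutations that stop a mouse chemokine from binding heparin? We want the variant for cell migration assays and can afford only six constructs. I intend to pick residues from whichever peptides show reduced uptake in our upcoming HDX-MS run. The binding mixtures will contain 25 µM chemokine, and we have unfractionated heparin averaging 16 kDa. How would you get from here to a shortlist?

Keep the chemokine in excess when you map it, starting at five molecules per chain, or 0.08 mg/mL heparin. Long chains recruit multiple proteins, so even 1:1 can erase peptides and protect unrelated surfaces, wasting your constructs.

Run zero and 0.20 mg/mL (2:1) in parallel, including an exposure of at most 30 seconds. This approach has not worked uniformly across labs, so check for repeatable, localized protection and intact coverage, adjusting heparin as needed. Then mutate exposed basic residues in regions that respond at the lowest dose and strengthen at the next.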